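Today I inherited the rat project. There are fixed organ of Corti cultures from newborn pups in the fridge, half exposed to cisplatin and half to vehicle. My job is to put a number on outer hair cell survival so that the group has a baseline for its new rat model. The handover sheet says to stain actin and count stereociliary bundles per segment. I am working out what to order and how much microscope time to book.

I should pair phalloidin with anti-myosin VIIa and accept only bundles attached to a labeled body. Cisplatin can leave a bundle standing after the cell beneath it is gone, so surface counts could inflate our baseline. In mouse explants this affects several percent of cells, but I cannot assume that rate for rats and will measure it.

That means booking time for full-depth stacks of matched, equal segments and reading them slice by slice. Survival will be 100 × mean intact count with cisplatin / mean intact count with vehicle. I will log orphaned bundles and bundleless bodies separately.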